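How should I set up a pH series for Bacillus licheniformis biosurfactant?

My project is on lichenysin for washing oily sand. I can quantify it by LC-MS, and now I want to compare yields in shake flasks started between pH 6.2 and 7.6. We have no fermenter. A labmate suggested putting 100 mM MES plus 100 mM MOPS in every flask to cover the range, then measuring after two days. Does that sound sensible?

Use 100 mM MOPS by itself, and put up with some additional drift at the acidic end. MES at 100 mM can reduce B. subtilis lipopeptide yields severalfold, so the blend risks handicapping your entire series. That is an extrapolation for lichenysin and for blends, which you can check by running MOPS with and without MES at pH 6.5, beside an unbuffered culture.

Track pH, growth and lichenysin twice a day for at least three days. Some lipopeptides appear mainly after 48 hours and others peak and fade, so one endpoint could misrank your conditions.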